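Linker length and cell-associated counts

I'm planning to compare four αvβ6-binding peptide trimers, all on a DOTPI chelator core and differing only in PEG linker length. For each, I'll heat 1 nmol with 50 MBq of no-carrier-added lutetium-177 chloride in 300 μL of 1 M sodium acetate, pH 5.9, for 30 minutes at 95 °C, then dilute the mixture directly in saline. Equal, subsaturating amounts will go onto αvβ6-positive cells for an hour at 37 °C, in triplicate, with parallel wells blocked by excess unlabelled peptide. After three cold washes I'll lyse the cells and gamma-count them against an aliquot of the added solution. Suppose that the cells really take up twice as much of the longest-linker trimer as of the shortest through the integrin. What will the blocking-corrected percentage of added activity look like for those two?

I'll follow the lutetium, since that is what the counter sees. At no-carrier-added specific activity, 50 MBq is roughly 0.07 nmol, so 1 nmol of trimer gives about a fourteenfold excess of chelator. DOTPI binds lutetium well, and 30 minutes at 95 °C and pH 5.9 should drive incorporation close to completion, provided the acetate is low in competing metals.

With no purification, though, any free lutetium travels into the saline and onto the cells. Most would leave in the washes, and whatever sticks should stick equally in blocked wells and be subtracted. It would remain in the reference aliquot, lowering apparent uptake in proportion to the unincorporated fraction. To erase a twofold difference, the longest trimer would have to label only half as well as the shortest. With the same chelator and conditions, I'd expect differences of a few percent. Even 95% against 99% incorporation would give a ratio of about 1.9, and a quick radio-TLC would confirm the yields.

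Next, the labelled peptide could be lost on tube walls in a linker-dependent way. Losses before dosing cancel because I count the solution actually added, and nonspecific sticking in the wells is removed by the blocking correction. Only heavy, unequal depletion of the medium would matter, which seems unlikely for these PEG-linked analogues. From there, cold washes should preserve multivalently bound peptide, internalized radiometal largely stays trapped, and lysis recovers both. Counting the standard alongside the samples cancels decay.

I therefore expect the blocking-corrected percentage of added activity to be about twice as high for the longest-linker trimer as for the shortest. If the shortest gave 3%, for illustration, the longest would give about 6%, with both values representing surface-bound plus internalized peptide.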